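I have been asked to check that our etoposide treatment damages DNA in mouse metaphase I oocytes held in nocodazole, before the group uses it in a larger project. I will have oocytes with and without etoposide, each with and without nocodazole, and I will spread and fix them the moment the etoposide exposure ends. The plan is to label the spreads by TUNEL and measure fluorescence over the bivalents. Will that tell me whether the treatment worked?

These oocytes are fixed as soon as the etoposide exposure ends, so they get no recovery period. That matters, because etoposide, nocodazole and TUNEL together would otherwise make me stop. When metaphase I oocytes recover for two hours in nocodazole, their TUNEL signal falls further than it does without the drug, although substantial damage remains. If I were comparing recovery, I would need a comet assay.

That misleading drop develops during recovery, however. Straight after etoposide, TUNEL still rises in nocodazole, and that rise is all I have been asked to show. TUNEL suits this job, so I will do it the usual way.

First, I will divide each collection of oocytes among the four groups, matching the solvent concentrations. I want nocodazole alone as the baseline for nocodazole plus etoposide, and solvent alone as the baseline for etoposide alone.

Second, I will stagger the treatments so that no dish sits waiting after its exposure. I will remove the zonae, then spread and fix each group promptly.

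Third, I will label all the slides together and counterstain the DNA. A DNase-treated slide will show that the labelling works, and a slide without the enzyme will show the background.

Fourth, I will image coded slides at fixed settings, avoiding saturation. I will outline the chromosomes in the DNA channel, measure mean TUNEL intensity inside the outlines and subtract the local background, giving one value per oocyte.

Finally, I will average the oocytes in each group and subtract the matching undamaged mean from the etoposide mean. I will repeat this with independent collections and treat each collection as a replicate.

If etoposide consistently raises the signal above its matching baseline, I will tell the group that the treatment causes damage in nocodazole and that they can go ahead with it.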